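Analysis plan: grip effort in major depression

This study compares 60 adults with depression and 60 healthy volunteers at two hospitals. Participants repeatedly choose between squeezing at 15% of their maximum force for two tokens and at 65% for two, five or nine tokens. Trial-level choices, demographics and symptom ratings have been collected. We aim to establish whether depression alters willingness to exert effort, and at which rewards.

At two tokens, squeezing harder earns nothing extra, yet some people may choose hard throughout. They can be roughly three times as common among patients, inflating low-reward effort and masking a high-reward deficit in the rest. Random effects may not absorb them. Evidence is mixed, so analysts must check our rates.

We will count always-hard and always-easy responders separately by group, apply Fisher's exact test, and report identical mixed logistic models with them (primary) and without them. Because exclusion selects on the outcome, disagreement will yield two findings: how often each group is inflexible, and how flexible participants differ.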